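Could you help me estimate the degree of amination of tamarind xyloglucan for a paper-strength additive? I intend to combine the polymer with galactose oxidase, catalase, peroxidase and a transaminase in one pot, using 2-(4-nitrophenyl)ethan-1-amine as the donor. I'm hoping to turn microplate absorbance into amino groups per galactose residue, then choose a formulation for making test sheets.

Measure the red precipitate on the seal. Shake 200 µL reactions face down under clear adhesive film at 37 °C and 600 rpm, so that a transparent deposit forms. Read face up at 440 nm, always through that film, as mixing and resealing would sacrifice the deposit. Pyruvate standards taken to completion over 24 hours are close to linear across 0.1–1.0 mM.

First find out whether your color reaches the film. Galactomannan deposits incompletely when it gels in such one-pot reactions, and xyloglucan might too. Finish an extra plate of samples, standards and blanks lacking transaminase. Peel and rinse the film, read it and the liquid separately, and subtract blanks. If xyloglucan deposits like pyruvate, use that curve. If far more color stays behind, calibrate in the xyloglucan mixture.

Less oxidase is also worth trying. For 0.29% galactomannan with 0.15 mg/mL of one transaminase, going from 29.8 to about 6 µg/mL, with catalase and peroxidase reduced proportionally, removes roughly three quarters of the liquid's color at little cost in signal.

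Divide product molarity by galactose residue molarity. Confirm low or matrix-calibrated yields directly, and make sheets from the most aminated formulation.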